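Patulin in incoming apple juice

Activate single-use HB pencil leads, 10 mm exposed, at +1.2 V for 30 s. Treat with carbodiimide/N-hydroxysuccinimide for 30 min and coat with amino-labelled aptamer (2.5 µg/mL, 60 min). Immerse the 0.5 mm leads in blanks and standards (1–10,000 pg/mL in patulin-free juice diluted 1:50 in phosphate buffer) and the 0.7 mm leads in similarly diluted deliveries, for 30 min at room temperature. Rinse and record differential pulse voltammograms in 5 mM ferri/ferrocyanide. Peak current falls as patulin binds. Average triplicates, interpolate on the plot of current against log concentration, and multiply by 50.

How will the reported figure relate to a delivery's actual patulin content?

Patulin starts dissolved in acidic juice, where it is stable. Little stays with pulp, and any already converted to thiol adducts is no longer free patulin. Dilution turns 50 µg/L into 1,000 pg/mL, within range. Near-neutral buffer slowly opens the lactone, but losses over 30 minutes are small and shared by the matrix-matched standards. Some patulin then binds the aptamer, while the rest stays in solution or rinses away, as it does for the standards.

Bound patulin is next converted into a current, which also depends on electrode area. Random differences between disposable leads, perhaps 5–10%, add scatter that triplicates reduce. The diameter difference, however, is systematic. At equal exposed length, 0.7 mm leads have about 1.4 times the area of 0.5 mm leads, giving roughly 40% more current at equal coverage.

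Higher current reads as less patulin. If, for illustration, current falls by a tenth of the blank per decade, this offset corresponds to roughly three decades. Multiplying by 50 carries that error through.

The reported figure will therefore be far too low, and contaminated deliveries may read above the blank current and pass as patulin-free. Blanks, standards and deliveries should all be run on leads of one diameter and batch.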